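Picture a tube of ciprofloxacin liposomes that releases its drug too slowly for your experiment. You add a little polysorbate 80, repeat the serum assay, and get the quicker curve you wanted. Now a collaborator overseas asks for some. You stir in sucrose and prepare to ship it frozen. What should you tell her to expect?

She should expect clumps, sucrose notwithstanding. Switch to polysorbate 20 or Brij 30, which tolerate freezing, and thaw a test vial before shipping. Even then, your quick curve won't survive. Surfactant mostly buys an initial burst, while the drug inside crystallizes and leaves about half as fast as from unfrozen vesicles. That estimate is lightly tested, so check it. Measure percent free drug at zero and thirty minutes, R0 and R30, and compare 100 × (R30 − R0)/(100 − R0) before and after freezing. For speed throughout, keep it unfrozen.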